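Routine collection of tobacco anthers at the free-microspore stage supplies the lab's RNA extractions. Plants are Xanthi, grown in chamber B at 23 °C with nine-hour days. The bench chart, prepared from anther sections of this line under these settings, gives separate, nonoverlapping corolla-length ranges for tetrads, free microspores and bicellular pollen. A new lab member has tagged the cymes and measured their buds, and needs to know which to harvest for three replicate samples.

Harvest by corolla length, using the free-microspore range on the bench chart. An external feature misleads when it persists on both sides of the internal event of interest. Unfused carpels do this in very young tobacco buds, remaining open before and after the inner tapetum appears. Here the length ranges already distinguish the anther stages in this line and chamber, so ordinary staging is appropriate.

1. Assign separate plants to the three replicates and label the tubes. Buds from one plant share its history and should not be counted as independent biological replicates.

2. Measure each corolla again immediately before picking, using the landmarks specified on the chart. Buds keep growing after tagging, and a different measuring point would shift every reading.

3. Pick buds within the free-microspore range, taking a similar spread of lengths for each replicate. This keeps one pool from being consistently older than another. Leave smaller buds for a later collection.

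4. Collect at the same time of day for every sample. Many transcripts follow daily rhythms, which would otherwise add variation unrelated to development.

5. Remove the anthers promptly with clean forceps and trim away the filaments. Other floral tissues would contribute their own RNA, and prolonged handling can induce wound responses.

6. Freeze the anthers immediately in liquid nitrogen and store them at −80 °C. Keep them frozen until they enter extraction buffer, because thawing allows RNA to degrade.

7. Record the plant, date, corolla lengths and assigned stage for each tube. These details let another person repeat the collection and trace an unusual sample.

Proceed to extraction with those stage labels. Scoring the carpels or reconstructing bud ages would not change which anthers belong in the tubes, since the chart already connects the measurement to their anatomy.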